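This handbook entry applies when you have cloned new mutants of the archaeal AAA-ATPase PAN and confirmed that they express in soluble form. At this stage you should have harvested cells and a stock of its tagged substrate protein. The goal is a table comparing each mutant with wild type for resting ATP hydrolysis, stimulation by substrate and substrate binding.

1. Halve every harvest, including wild type, before lysis. One purification condition can create or conceal an apparent defect.
2. Include 1 mM ADP in all buffers for one half only. Briefly supplying ATP later cannot be relied on to cancel earlier treatment.
3. Quantify by Bradford and equalise assay ADP, because ADP absorbs UV and can inhibit hydrolysis.
4. Tabulate both halves against their matching wild type, since defects shared by both are more convincing.
5. Try this on a few constructs before scaling up, because evidence that it generalises between enzymes is thin.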